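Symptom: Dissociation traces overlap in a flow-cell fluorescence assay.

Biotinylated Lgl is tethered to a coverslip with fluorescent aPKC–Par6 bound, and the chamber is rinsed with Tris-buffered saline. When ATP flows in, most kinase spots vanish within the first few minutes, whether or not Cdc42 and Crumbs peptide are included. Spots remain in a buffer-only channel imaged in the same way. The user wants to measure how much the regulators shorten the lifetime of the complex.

Traces like these arise when purification and rinsing leave the kinase effectively nucleotide-free. ATP enters at once and drives release, bypassing the slow ADP exit that the regulators are thought to speed up. Faster imaging cannot recover a skipped step. Equilibrate the chamber with 10 µM ADP in buffer containing 10 mM MgCl2, hold it at 16 °C, and then introduce the regulators with 100 µM ATP. Compare early rates of spot loss. These conditions come from bead assays, so verify that ADP treatment makes spots persist under ATP alone.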